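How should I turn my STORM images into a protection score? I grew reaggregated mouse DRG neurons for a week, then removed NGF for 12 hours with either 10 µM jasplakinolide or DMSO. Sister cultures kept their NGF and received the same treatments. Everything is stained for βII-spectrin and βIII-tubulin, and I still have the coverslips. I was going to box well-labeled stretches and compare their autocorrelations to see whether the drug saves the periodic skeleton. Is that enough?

**Best answer:** That would overstate protection. At 10 µM, jasplakinolide keeps most regions periodic but strips spectrin from some stretches, which your boxes would skip. Withdrawal alone disorders spectrin without reducing coverage. You need two scores.

Choose unbundled axons using only tubulin. Work from about 3 mm beyond the cell bodies to 40 µm before the tips. Limited evidence suggests that even healthy proximal axons look poorly periodic, so check this zone in your fed DMSO controls.

For coverage, register and binarize both widefield channels, then thin tubulin to unbroken centerlines. Divide spectrin-positive centerline length by total centerline length. Use one background-based threshold, confirm that shifting it preserves the group ranking, and check that tubulin is continuous and focused across gaps.

For order, bin localizations at 10 nm, autocorrelate consecutive 1,900 nm segments, and average per axon. Subtract the trough near 95 nm from the peak near 190 nm. Calculate this with and without empty segments, since including them makes absence resemble disorder.

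Report both scores. The gaps are known from just one system and dose, so estimate their extent from your fed, drug-treated cultures.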